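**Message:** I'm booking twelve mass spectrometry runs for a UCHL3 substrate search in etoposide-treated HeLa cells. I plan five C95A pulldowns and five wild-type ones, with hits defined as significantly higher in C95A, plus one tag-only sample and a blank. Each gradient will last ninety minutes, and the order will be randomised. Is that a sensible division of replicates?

**Reply:** Your allocation stakes nearly everything on one definition of a positive. When some true cases lack the defining trait, they are excluded every time, and replication only makes their exclusion more consistent. Physiologists who recognise noradrenergic neurons by a notch in the spike face this problem. Many likely cells in the rat pons have no notch, however long one records.

Your notch is higher recovery with C95A. Ku80, which UCHL3 deubiquitylates in vitro, comes down with wild type but not detectably with that mutant, probably because free ubiquitin is lodged in its active site. The evidence is qualitative, but you should expect your definition to reject Ku80. With a single tag sample, you would also be poorly placed to distinguish proteins like it from background afterwards.

Book four independent replicates each of wild type, C95A and tag alone, and ask for the blank to be run as a wash. That gives wild type versus tag the replication it needs as a discovery comparison. Test each bait against tag at twofold enrichment and a 5% false discovery rate, and pool the hits. Only then calculate bait-normalised mutant/wild-type ratios, keeping proteins consistently present with wild type and absent with C95A among your candidate substrates.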